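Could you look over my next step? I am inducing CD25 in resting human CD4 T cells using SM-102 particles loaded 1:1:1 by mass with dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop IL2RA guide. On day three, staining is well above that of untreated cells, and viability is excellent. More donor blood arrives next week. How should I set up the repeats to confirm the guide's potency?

Simply repeating this could credit your guide with CD25 that excess MPH induces without any targeting. Good viability and agreement between donors would not exclude that, so regard the guide as untested.

Use the next donor to set the ratio. Aim initially for 0.8 : 0.00625 : 1, which means 80 ng of dCas9-VP64, just 0.6 ng of MPH and 100 ng of guide per 100,000 cells. That recipe is not widely validated, so formulate the RNAs individually and run MPH from 100 ng to 0.1 ng, and at zero, leaving the others constant.

Pair each condition with a scrambled MS2-loop guide, and subtract its percentage of CD25-positive cells from your guide's. Take the least MPH that gives nearly the widest gap while keeping scrambled cells close to untreated ones. Stain on days three and six, because resting cells respond slowly, and expect only a minority to respond specifically.

Then co-encapsulate at that ratio and titrate total RNA, keeping the scrambled control for every donor. If it creeps upward, cut MPH first and try MPH by itself.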